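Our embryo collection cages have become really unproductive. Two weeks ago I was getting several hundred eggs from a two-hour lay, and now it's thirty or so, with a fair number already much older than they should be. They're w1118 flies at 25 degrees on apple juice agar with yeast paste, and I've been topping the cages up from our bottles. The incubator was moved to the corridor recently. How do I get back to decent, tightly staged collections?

Start a fresh cage rather than topping up, as ageing flies are the likeliest cause. Use 200 to 300 females and about half as many males, two to five days old. Give them two days on plenty of yeast paste before collecting, and replace the cage every seven to ten days.

The overaged embryos probably come from females holding fertilised eggs, which they do when underfed or disturbed. The move could be contributing in a few ways:

- Corridor lights may have upset their laying rhythm. Block stray light, set a 12-hour light and dark cycle, and collect around lights-off.
- Traffic and vibration interrupt laying, so use a quiet spot and keep the door shut.
- Temperature or humidity may have drifted. Log both beside the cage for a day, aiming for 25 degrees and about 60 percent humidity.

On collection days, discard two one-hour pre-lays to clear retained eggs, then collect for one or two hours. Use prewarmed plates with no condensation and a dab of fresh yeast paste, and swap them gently, without CO2.

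To find the cause, run matched fresh cages in the corridor and a quiet incubator. If both recover, it was the flies, and if only the quiet one does, relocate. If neither does, make new plates and yeast, and check your bottles for mites and overcrowding.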